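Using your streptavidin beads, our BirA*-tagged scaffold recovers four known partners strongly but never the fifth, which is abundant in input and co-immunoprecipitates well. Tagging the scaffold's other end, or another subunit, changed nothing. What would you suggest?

My best bet is that the fifth partner accepts biotin poorly, perhaps because it has few accessible lysines. BirA* labels exposed primary amines, so a real partner can go unlabeled and then be lost in denaturing washes. That would explain why moving the tag made no difference, and the other four show that the beads are working.

First, blot the input, unbound fraction and eluate for that partner, alongside a ligase-only control. Elute for ten minutes at 95 °C in SDS sample buffer with 2 mM biotin. If it is enriched there but missing by mass spectrometry, check that it is in your search database and yields usable tryptic peptides, and try chymotrypsin or Glu-C if it doesn't.

If it is absent from the eluate, fuse the ligase to the fifth protein and look for the scaffold and the other four. This is the most useful next experiment because it doesn't depend on that protein's lysines. Use 50 µM biotin for 18 to 24 hours, and confirm that the fusion still co-immunoprecipitates. Strong scaffold labeling over the control supports proximity even if the fusion's own streptavidin band is faint. Weak self-labeling alongside well-labeled neighbors points to a poor substrate.

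Should that also fail, proximity remains unresolved, and the association may form after lysis. Check whether the proteins share a compartment, then express tagged versions in separate cultures, mix the lysates and repeat the co-IP. Recovery shows that binding can occur in the tube. Proximity ligation, or crosslinking intact cells before a stringent IP, would then test the association without biotinylation.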